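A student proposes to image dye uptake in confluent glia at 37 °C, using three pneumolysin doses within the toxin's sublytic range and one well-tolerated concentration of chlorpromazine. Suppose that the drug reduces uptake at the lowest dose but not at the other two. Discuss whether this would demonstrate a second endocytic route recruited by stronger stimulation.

Model answer: The design increases a potentially harmful stimulus while assuming that the inhibitor stays harmless. However, a drug tolerated under mild stress can become damaging under greater stress, so an apparent change of pathway may reflect a change in cell integrity.

That applies to these reagents. Chlorpromazine's block of pneumolysin-induced endocytosis in glia is lost at higher toxin doses, where the drug also increases cytotoxicity. Dye may then enter through leaks or during repair. The student could mistake this for a second route in healthy cells.

She should measure propidium iodide entry during uptake at every dose, with and without drug, including toxin-free controls. If inhibition disappears only where damage rises, those doses cannot identify a route. She should retest at lower ones, accepting only those with measurable stimulation, permeabilization below about 5%, and no increase in damage on adding chlorpromazine.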